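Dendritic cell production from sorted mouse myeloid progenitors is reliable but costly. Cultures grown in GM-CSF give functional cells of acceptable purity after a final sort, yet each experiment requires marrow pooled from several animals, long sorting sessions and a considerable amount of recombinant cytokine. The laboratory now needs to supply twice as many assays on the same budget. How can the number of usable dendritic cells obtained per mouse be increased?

I'd expand the progenitors before differentiating them. Try three to four days in 50 ng/mL SCF and 50 ng/mL FLT3 ligand, optionally with 10 ng/mL IL-6, then switch to 20 ng/mL GM-CSF. Longer expansion can erode DC potential, so compare with your current method on functional DCs per mouse and cost per assay.

Next, recover more starting cells by crushing the pelvis, humeri and spine along with the leg bones. Magnetic lineage depletion shortens sorting considerably, and a broad Lin-negative Kit-positive gate keeps productive progenitors that narrow gates discard. Keep cultures below about a million cells per mL.

Match the harvest to the progenitor. DCs from monocyte-dendritic cell progenitors peak by about day 7, while those from granulocyte-monocyte progenitors peak after the second week. Timing may vary with your medium, so compare absolute DC counts on days 7, 14, 17 and 21, and weigh any gain against the extra cytokine. Replating the MHC II-negative and intermediate cells from an early sort may give a second harvest. Late DCs are mostly CD32b-positive, so check that they perform alike in your assay.

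If progenitor identity doesn't matter, whole marrow is cheapest: seed 2 million cells per 10 mL in bacteriological dishes, feed on days 3, 6 and 8, and keep the final sort to exclude macrophages. Titrated supernatant from a GM-CSF-producing line cuts cytokine costs further.

For sustained demand, conditionally immortalised Hoxb8-FL progenitors nearly eliminate the need for mice, although key results need confirming in primary cells.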